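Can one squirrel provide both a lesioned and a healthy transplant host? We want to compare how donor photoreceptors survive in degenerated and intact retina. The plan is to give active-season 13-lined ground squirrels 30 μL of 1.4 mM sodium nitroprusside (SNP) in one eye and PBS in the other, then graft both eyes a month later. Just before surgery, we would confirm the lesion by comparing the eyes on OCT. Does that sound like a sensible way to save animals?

You can't count on that second eye being intact. Most SNP eyes develop patchy outer retinal degeneration at your dose, and about half of PBS fellow eyes are damaged as well, from barely visibly to just as badly. You could overlook good lesions because the eyes look alike, and place your "healthy host" grafts in degenerating retina. PBS alone doesn't produce this, so an effect of SNP on the opposite eye is the likely explanation.

Here is what I would do.

1. Take baseline OCT of both eyes and follow each as an outcome. This is the most important change. Check that you can relocate the same sites and tell new disruption from stable layering.
2. Randomize separate squirrels to vehicle only. They provide hosts with no SNP exposure.
3. Before committing donor cells, pilot your dose. Leave half the fellow eyes untouched and give the rest 30 μL of PBS from a syringe never used for SNP. Image both eyes at baseline, day 1 and day 14.
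4. Map thinning and lesion extent at several registered sites from day 14 onward. Early distortion settles by days 7–14, so aim grafts at the loss that remains.

Interpret the pilot only if SNP eyes degenerate in both groups. Damage in untouched fellow eyes means you keep separate control animals. Damage confined to PBS-injected ones points toward the second injection, so keep separate controls while validating untouched eyes. If neither group shows damage, fellow eyes are provisionally usable, with continued checks against baseline.

Is skipping the PBS injection, or using a clean syringe, sure to protect the other eye? No. Neither the route nor the role of that injection has been settled, and a small pilot can look clean by chance when half the animals escape anyway. Baseline scans reveal damage without preventing it.

Budget for vehicle-only squirrels as your intact hosts, and qualify every graft site against its own baseline.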